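**Handout: examining the denominator**

"The ratio fell, so the protein left the DNA." That reading can be wrong in yeast experiments that compare cutting by a protein-tethered enzyme with cutting by free enzyme. A mutation may simply increase the free enzyme. A better reference is unbound DNA in the same sample, which shares the digestion conditions.

In general, a reference exposed to influences of its own writes them into the result.

**Exercise**

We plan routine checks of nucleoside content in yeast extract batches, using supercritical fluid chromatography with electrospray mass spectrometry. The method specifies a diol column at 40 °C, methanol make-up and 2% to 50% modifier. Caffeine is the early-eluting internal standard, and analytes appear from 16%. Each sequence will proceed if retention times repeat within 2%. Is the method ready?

**Solution**

Caffeine, like the free enzyme, is measured under conditions that the targets do not share. It enters the source in mostly CO2, where areas can fluctuate even with make-up flow, probably because the spray pulses. The mutation pushes a ratio one way, but this pushes it either way, failing good batches and passing poor ones. The retention test would miss it.

Before release, move the start to about 12%, a few points below the first analyte after allowing for gradient delay. Evidence for this remedy is limited, so run six spiked-extract injections at both 2% and 12%, comparing variation in raw areas and ratios. Adopt the higher start if precision improves and resolution holds. Should caffeine run into the solvent front or still add noise, select a standard eluting among the nucleosides.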